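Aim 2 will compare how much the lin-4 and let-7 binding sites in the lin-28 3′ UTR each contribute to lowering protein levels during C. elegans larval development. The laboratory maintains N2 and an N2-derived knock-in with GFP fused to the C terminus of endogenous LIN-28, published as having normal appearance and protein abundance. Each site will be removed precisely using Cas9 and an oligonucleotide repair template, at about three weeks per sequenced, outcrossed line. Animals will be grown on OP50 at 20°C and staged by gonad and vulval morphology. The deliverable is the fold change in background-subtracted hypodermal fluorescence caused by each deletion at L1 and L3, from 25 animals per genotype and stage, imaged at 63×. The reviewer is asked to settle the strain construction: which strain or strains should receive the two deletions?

We are measuring fluorescence, so each deletion has to sit on the same copy of lin-28 as the GFP. If we edited N2, we could not realistically cross the tag in afterward, because the tag and the sites are so close that recombination would almost never join them. Editing the knock-in is the natural route, provided it is a fair starting point.

Could the tag have bypassed the regulation we want to study? A construct with a substituted 3′ UTR would, but this is a fusion at the endogenous locus, and normal abundance and appearance argue that repression is intact. Could GFP stabilize the protein and hide its decline? Free GFP is long-lived, but here it is attached to LIN-28, and the reported abundance gives us no reason to suspect that.

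We should also remember that the strain was judged normal with its UTR intact, whereas we will be making LIN-28 persist. A mild loss of activity from the tag could go unnoticed in the parent and still soften the developmental delay caused by excess protein. If we were measuring that phenotype, untagged deletions would earn their cost. But we want a fluorescence ratio between strains carrying the same tag, and two N2 lines, at about three weeks each, would provide no such ratio. LIN-28 also inhibits let-7 maturation, so the effects of the sites need not be additive, but that feedback is part of the biology in either background.

Finally, our staging landmarks come from animals with normal developmental timing. Persistent LIN-28 could disturb vulval development, which risks our comparing animals of different ages. The gonad is largely independent of this timing pathway, and we are already scoring it, so this needs no extra strain.

We can be quite confident in making each deletion separately in the existing LIN-28::GFP knock-in, giving two new lines to compare with the unedited knock-in at L1 and L3. N2 stays unedited and supplies the autofluorescence background. Wherever gonad and vulva disagree about stage, we go by the gonad.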